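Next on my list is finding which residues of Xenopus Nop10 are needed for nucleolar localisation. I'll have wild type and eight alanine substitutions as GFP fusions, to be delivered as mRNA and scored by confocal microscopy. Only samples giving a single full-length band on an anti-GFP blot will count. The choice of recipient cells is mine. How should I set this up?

Free GFP cleaved from so small a protein could fake a diffuse pattern, but the blot takes care of that.

The harder issue is that I'm studying a piece installed early, deep within a stable assembly. Such pieces may get in only while assemblies are being made. Offered to finished ones, good and bad versions can be turned away alike.

If I chose stage V–VI oocytes for their big nucleoli, that is what I'd face. Wild type would look like a targeting mutant, leaving no signal for a substitution to remove. I might even doubt that Nop10 is nucleolar.

Tagged Nop10 and dyskerin both reach the oocyte nucleus without visibly enriching in nucleoli, whereas Gar1 and Nhp2 enrich. Probably the resident cores occupy the sites and seldom swap out. Embryos work for dyskerin, but that isn't established for Nop10, so a pilot must decide.

I'll test wild type in both, with Gar1 as the control. Oocytes get about 1 ng and one to three days. Embryos get 100–500 pg at the one- or two-cell stage, with imaging after gastrulation. The mutants go only into a system where wild-type nucleoli clearly outshine the nucleoplasm in unwashed nuclei.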